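Averaged nucleosome profiles are meant to show how DNA is packaged around a class of transcripts. For yeast's cryptic unstable transcripts, a shallow dip at their ends proves to belong mainly to a subset, possibly misfiled, once confirmed and unconfirmed members are plotted apart.

Calcium imaging of inner-ear hair cells also needs subdivision. Stopping sensory transduction dims the lower cell body, while the top stays bright, probably from trapped dye. Measuring both together understates the drop.

Either summary flattens a feature belonging to one subset.

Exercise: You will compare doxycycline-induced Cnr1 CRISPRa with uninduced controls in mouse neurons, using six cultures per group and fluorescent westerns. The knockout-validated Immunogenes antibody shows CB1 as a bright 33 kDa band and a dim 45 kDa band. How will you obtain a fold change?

Solution: This signal also has subsets, and an inert one would mute the other's response. The lane corresponds to the catalogue or cell, the dim band to the distinctive subset, and the bright band to the steady glow. Combining them risks underestimating induction.

The 45 kDa band can gain two- to fivefold while the 33 kDa band remains constant. Requiring the gene doesn't mean increasing with its transcription. As laboratories report differing outcomes, verify this locally. Commit to the upper band beforehand, establish both linear ranges, and divide each loading-normalised band by its uninduced mean. Report the lower band too, since nothing here shows it to be an artefact.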